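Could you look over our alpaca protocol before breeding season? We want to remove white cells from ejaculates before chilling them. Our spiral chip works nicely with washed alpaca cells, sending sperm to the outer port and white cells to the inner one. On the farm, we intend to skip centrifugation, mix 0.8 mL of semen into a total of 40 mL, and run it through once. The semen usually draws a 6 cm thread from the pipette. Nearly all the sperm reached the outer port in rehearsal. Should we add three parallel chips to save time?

Send the outer fraction back through the chip, planning on four passes and measuring white cell removal after each. With semen this stringy, the first one or two may do little except prepare the fluid for the later ones.

Viscous, unwashed human semen can push most leukocyte-sized particles into the sperm outlet despite 50-fold dilution, while leaving the sperm stream where it belongs. Your rehearsal would look equally good whether or not that happened. The likely culprit is surviving gel that gathers along the inner wall until repeated runs disperse or remove it. That explanation is unproven, and the evidence is limited to beads in one chip design, so check whether alpaca semen behaves the same way.

1. Record each thread after allowing time for liquefaction. The human grades are low up to 2 cm, intermediate at 2-4 cm, and high beyond that. Be wary of anything above 2 cm.
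2. Keep your dilution. Spike a practice sample with fluorescent 10-µm and 6-µm beads, having checked that they follow your washed white cells and sperm, respectively.
3. Use your washed-cell flow setting, and throw away the inner fraction every time.
4. Count sperm and beads between runs. Divide the large beads collected at the outer port by those loaded, then multiply these fractions for overall carryover. Expect the fractions to shrink as the fluid improves.
5. Watch for the large beads to settle back against the inner wall, and stop at your purity target. If they never return, dilute more or prewash.
6. Stain for actual white cells, and assess motility and viability separately, since the chip selects for neither.

Hold off on the extra chips. Your 40 mL will fall to roughly 20, 10, 5, and 2.5 mL, and that last volume must exceed what the chips and tubing hold. More plumbing could cost you a late pass, when the real cleaning happens.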